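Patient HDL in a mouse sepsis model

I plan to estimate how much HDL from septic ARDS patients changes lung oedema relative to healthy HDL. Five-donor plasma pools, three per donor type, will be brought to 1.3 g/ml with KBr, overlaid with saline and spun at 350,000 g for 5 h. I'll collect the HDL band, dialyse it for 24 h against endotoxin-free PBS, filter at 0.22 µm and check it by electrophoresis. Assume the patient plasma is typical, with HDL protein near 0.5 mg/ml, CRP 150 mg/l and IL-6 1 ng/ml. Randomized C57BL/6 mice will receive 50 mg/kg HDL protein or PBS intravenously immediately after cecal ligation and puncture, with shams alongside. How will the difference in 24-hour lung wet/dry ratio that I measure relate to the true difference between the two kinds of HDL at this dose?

Your measured difference should be a fair estimate of the true difference between the two kinds of HDL at this dose, within the usual variation among mice and donor pools.

The natural question is whether inflammatory proteins from patient plasma could accompany the HDL and add oedema of their own. A 25 g mouse receives 1.25 mg of HDL protein, equivalent to about 2.5 ml of patient plasma. That volume starts with only 2.5 ng of IL-6, along with about 375 µg of CRP. During the spin, HDL floats upwards while these lipid-free proteins largely stay in the dense lower layer. Dialysis removes the KBr but little protein, so the spin provides the separation.

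If roughly 1% carried over, each mouse would receive about 25 pg of IL-6 and 4 µg of CRP. Even several times those amounts would be minor. Cecal ligation and puncture drives the mouse's own IL-6 to nanograms or tens of nanograms per millilitre for hours, whereas this tiny bolus would clear quickly. The CRP would amount to a few milligrams per litre of mouse plasma, around the level in healthy people. Neither should measurably shift the 24-hour wet/dry ratio.

Proteins incorporated into the patient particles, such as serum amyloid A, are part of the HDL difference you want to measure. You can attribute the contrast to HDL source, calculating its confidence interval with the three pools per donor type as the independent replicates.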